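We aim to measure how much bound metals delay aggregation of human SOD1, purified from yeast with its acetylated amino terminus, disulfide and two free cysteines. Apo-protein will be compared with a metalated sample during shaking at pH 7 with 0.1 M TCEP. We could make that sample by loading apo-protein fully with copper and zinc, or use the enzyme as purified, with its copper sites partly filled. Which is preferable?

Review: The first option looks better defined, but it exposes just one sample to a catalyst. Reactive conditions often reach groups beyond their target, and the product may still pass inspection. Chemists who heat certain sulfur-bearing biaryls with thiolate to remove methyl groups can expel a sulfur too, possibly because an aromatic ring forms, yet see the NMR symmetry they expected.

Here the catalyst is copper, the bystanders are cysteines, and the reassuring inspection is metal analysis plus activity. Both can be perfect after irreversible cysteine oxidation. Such SOD1 can fail to aggregate where cell-metalated enzyme does, probably owing to that damage, so you might report partial protection as complete.

Use the enzyme as purified, and report its measured occupancy. If you also want a fully loaded sample, compare thiols across all three preparations: incubate 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C, and look for gel shifts. Credit its extra protection to metals only if labeling is preserved and removing them restores aggregation.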